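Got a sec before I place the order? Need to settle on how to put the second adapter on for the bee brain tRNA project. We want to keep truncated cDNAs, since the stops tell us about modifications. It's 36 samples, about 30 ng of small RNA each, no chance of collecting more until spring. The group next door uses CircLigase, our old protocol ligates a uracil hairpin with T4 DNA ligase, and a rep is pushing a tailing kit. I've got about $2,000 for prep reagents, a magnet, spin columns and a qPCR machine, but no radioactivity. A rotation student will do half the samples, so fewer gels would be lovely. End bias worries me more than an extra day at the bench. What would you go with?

I'd go with your uracil hairpin and T4 DNA ligase, using a random six-base overhang. It captures truncated cDNAs, generally has less end bias than CircLigase, and should fit your budget if you already have the RT and first-adapter reagents.

I'd start with these conditions:

- Order the hairpin purified, with a 5′ phosphate, a blocked 3′ end and the uracil in the paired stem, where it cuts better than in the loop. Put a UMI in the RT primer or first adapter, since duplicates matter at 30 ng.
- After RT, hydrolyse the RNA and clean up on an oligo-rated column. Standard bead ratios lose short cDNAs, including the m1A58 stops.
- Keep the RT primer low, around 1 to 2 pmol, because leftovers ligate and become dimer.
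- Ligate in 20 µl with about 20 to 40 pmol hairpin, 15 to 20% PEG 8000, 0.5 M betaine and high-concentration ligase, for about 6 hours at 30°C.
- Column-purify before opening the hairpin, since Thermolabile USER II can cut poorly in heat-inactivated ligation mix. Digest in fresh buffer for 15 to 30 minutes at 37°C, clean up again to remove adapter fragments, and choose PCR cycles by qPCR.
- Pool the indexed libraries and run one or two PAGE gels, cutting just above the dimer, which is only about 18 bp below the m1A58 products.

CircLigase is better if you need to match your neighbours' data, and it's my fallback because they can help. It does have end preferences and usually needs a gel after RT. Tailing wins on speed, but the tail blurs the stop position wherever it matches the adjoining bases, so I'd pass.

Before touching the brains, have both of you prepare 30 ng of expendable bee RNA, alongside a no-RNA control. Look for the m1A58 stop, and check end bias with a synthetic oligo pool with randomised 3′ ends. Allow for untemplated RT additions when mapping stops.

Then split every biological group evenly between you and the student, and hold back half of each sample if the pilot works at 15 ng.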